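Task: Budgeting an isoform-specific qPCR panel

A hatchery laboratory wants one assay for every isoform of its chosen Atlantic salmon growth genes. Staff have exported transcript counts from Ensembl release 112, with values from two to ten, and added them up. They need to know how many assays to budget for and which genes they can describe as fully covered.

These counts come from automated annotation, which may keep only so many transcripts per gene. This release appears to stop at ten, possibly through a technical limit, so summing the counts could leave the budget short. Tabulate the whole annotation to verify that endpoint. Then cost genes below ten together, and list those at ten separately as needing "ten or more" assays. The export cannot tell you how many more, so consult long reads or another annotation before ordering. Even for genes below ten, claim coverage only of annotated isoforms.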